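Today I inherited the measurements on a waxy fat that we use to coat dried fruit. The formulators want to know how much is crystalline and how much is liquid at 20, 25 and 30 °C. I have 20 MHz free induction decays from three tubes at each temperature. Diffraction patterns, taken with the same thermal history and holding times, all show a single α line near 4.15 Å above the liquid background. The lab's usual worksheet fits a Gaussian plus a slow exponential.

A hasty reading of the first recorded point as the full signal would understate the crystals, because their signal decays appreciably during the receiver's dead time. I need amplitudes extrapolated to time zero, which the usual worksheet provides.

Can I trust its Gaussian to represent α? That assignment goes wrong in fats containing β or β′. One damped sinc describes those crystals imperfectly, and the Gaussian takes up the leftover signal. For such a fat I would record FID and CPMG together and fit restricted distributions.

My diffraction patterns show only α, however, at every temperature and under matching conditions. There is no detectable β/β′ to supply that leftover signal. Adding β/β′ components would only offer real α signal a wrong place to go, so I'll use the worksheet as it stands.

1. I'll confirm that the tubes had reached temperature, that the receiver was not saturated and that the recycle delay was at least five times the longest T₁.
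2. I'll discard points within the dead time, keeping the time axis referenced to the pulse.
3. I'll fit each decay to S·exp[−½(t/T)²] + L·exp(−t/TL), with all four parameters positive. S is the crystal amplitude and L is the liquid amplitude.
4. I'll look over the residuals, as I would for any fit, to make sure that the curve follows both the early drop and the slow tail.
5. I'll calculate the crystalline percentage as 100·S/(S + L) and take the remainder as liquid. These are shares of proton signal, which approximate shares of mass.
6. I'll report the mean and standard deviation of the three tubes at each temperature, along with the thermal history.

The formulators will get one table, with the solid identified as α on the strength of the diffraction patterns.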